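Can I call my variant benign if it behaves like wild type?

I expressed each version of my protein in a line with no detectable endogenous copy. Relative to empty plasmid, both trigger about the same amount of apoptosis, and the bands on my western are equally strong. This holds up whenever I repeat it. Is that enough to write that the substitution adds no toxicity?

Check for an expressed paralog and, if you find one, repeat vector, wild type and variant after both control and paralog siRNA. A redundant relative can make added wild type toxic, so your tie doesn't establish that the variant is benign. Confirm depletion, normalize to vector within each siRNA, and test whether knockdown widens the difference. If wild type drops to baseline while the variant still causes apoptosis, that supports a toxic gain of function. Evidence for such masking is limited, so verify with another siRNA and in patient-derived cells.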